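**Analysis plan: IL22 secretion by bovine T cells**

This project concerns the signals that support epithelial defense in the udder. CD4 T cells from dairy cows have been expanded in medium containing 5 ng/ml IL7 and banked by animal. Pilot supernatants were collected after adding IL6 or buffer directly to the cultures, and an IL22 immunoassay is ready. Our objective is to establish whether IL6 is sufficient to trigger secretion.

The pilot cannot establish sufficiency, because any IL7 amplification of IL6 survives buffer subtraction, even with a blank baseline. Such synergy is known from one mouse line and needs testing in cattle.

We will wash cells and cross IL6 (0, 1, 10, 50 ng/ml) with IL7 (0, 5 ng/ml) for 24 hours. For each cow, interaction equals (both − IL7 alone) − (IL6 alone − buffer). To distinguish secretion from survival, we will repeat this per viable cell and verify positive-control responses in both arms. Only healthy IL7-free cultures can support sufficiency, although earlier priming may persist.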